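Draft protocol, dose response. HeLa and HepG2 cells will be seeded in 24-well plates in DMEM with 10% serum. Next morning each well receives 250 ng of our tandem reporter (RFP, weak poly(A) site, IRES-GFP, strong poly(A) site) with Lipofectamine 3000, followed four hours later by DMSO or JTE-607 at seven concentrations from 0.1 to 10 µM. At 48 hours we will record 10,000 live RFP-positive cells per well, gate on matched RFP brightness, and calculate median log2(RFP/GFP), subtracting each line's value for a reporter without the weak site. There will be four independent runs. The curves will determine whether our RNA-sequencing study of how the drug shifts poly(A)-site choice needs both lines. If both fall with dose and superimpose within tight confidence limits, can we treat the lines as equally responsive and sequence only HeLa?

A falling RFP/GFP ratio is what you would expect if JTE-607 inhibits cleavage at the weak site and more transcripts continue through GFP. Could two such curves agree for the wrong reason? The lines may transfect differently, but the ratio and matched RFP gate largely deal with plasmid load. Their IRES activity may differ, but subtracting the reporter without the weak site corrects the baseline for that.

Neither correction touches something both arms share, which is that the reporter sits on newly transfected plasmid. The genes you will sequence sit in chromosomes, and cleavage happens during transcription. If the lines differ in a way that depends on that setting, even this very pair of sites might respond alike on plasmids and differently in the genome.

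Reasoning shows only that this is possible. What a small amount of experimental evidence adds, and the protocol could not have told you, is that transient transfection can mask real differences between lines while still giving a proper response to the inhibitor. Integrating the same construct can bring the difference out. The cause is unsettled, so matched brightness cannot be assumed to cure it.

Superimposed curves would therefore not justify sequencing only HeLa, however tight their limits. I would put the reporter and its control into both lines with piggyBac, make three independent pools per construct, and select for about two weeks so that free plasmid is lost. Then repeat DMSO and the seven doses from 0.1 to 10 µM, comparing the fall in log2(RFP/GFP) with pools as replicates. Keep HepG2 in the sequencing plan meanwhile. If the integrated curves separate you need both lines, and if they agree you have evidence of similar sensitivity, though only for this pair of sites.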